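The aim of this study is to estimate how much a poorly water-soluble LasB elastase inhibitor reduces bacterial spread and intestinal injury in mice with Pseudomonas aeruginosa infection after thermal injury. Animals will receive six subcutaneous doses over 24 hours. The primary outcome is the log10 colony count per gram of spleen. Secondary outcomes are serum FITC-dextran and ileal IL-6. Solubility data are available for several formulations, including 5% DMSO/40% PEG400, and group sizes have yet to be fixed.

The efficacy analysis will be conditional on qualifying the vehicle. DMSO/PEG400 is excluded because its PEG content inhibits this organism, and remote injection of the mixture can reduce all three outcomes. Adjustment for a vehicle arm cannot recover efficacy concealed in this way. Although the supporting animal data are narrow, our model and frequent dosing make the risk directly relevant.

The first candidate will be 15% w/v aqueous 2-hydroxypropyl-β-cyclodextrin, which will not be presumed inactive. We will examine growth rate and final density against nutrient-matched medium. Infected pilot animals will then receive this vehicle or equal-volume saline on the six-dose schedule. For each outcome, the confidence interval for their difference must lie within a prespecified margin that is small relative to the anticipated drug effect. A nonsignificant test alone will not suffice, and failure will prompt reformulation.

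The main study will randomize mice to saline, vehicle or inhibitor, with group sizes based on pilot variability. Inhibitor minus vehicle will be the primary contrast. Vehicle minus saline will be reported beside it, and any substantial improvement from vehicle will make a null drug result inconclusive.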